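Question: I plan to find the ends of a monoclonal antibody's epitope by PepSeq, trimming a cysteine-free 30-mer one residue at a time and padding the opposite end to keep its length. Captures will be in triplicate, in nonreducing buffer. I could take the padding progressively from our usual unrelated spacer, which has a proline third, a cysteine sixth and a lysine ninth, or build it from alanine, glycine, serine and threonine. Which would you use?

Best answer: Each step in your series makes two changes, removing something from one end and adding something to the other. Since a capture score responds to the entire molecule, an effect of the added material can easily be credited to the deletion.

With your spacer, every peptide trimmed by six or more residues acquires a cysteine. The scores are likely to step down at that point, whether or not you have reached the epitope. You might then draw the boundary too early and report an epitope longer than the real one.

A lone cysteine tends to lower PepSeq enrichment even when it is remote from the binding site, so don't count on dimers making up the loss. Disulfide formation is a reasonable guess at the cause, but no more, and the evidence comes from few antibodies.

Use the alanine, glycine, serine and threonine padding. Even that won't give a flat plateau, because shifting an intact epitope and changing its flanks can move Z severalfold, in no predictable direction. Place each boundary where binding falls to background and stays there with further trimming. Then check that the critical positions from a substitution scan lie inside those boundaries.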